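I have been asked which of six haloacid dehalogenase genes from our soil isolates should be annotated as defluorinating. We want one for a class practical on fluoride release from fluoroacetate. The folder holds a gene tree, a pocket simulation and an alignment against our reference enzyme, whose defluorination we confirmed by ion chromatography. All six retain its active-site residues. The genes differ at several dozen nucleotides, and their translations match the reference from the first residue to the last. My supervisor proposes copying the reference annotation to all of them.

My first question is whether resemblance is enough here. In this family it becomes misleading when the proteins differ outside the active site. Those positions, including the C-terminal tail, help determine whether an enzyme removes fluorine or only chlorine. Shared catalytic residues, a neighboring branch or a tight simulated pocket cannot settle that. With divergent homologs, I would train a classifier on complete sequences of assayed enzymes and test its picks.

These translations, however, match the reference all the way through the tail. The nucleotide changes are synonymous, so I have six genes encoding one protein whose activity we have already measured. A classifier would receive the same input six times, and the simulation has nothing to distinguish.

I will transfer the annotation to all six, as proposed, and record complete amino acid identity as the evidence. For the practical, I will take whichever gene is easiest to clone. Codon differences could affect yield, so I will do our ordinary expression and activity check before preparing the class materials.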